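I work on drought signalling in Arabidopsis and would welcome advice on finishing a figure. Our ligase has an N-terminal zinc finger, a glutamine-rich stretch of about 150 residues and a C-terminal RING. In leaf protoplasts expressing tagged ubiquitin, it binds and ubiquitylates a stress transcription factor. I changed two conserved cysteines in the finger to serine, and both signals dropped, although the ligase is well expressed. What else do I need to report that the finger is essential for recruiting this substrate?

Those cysteines probably hold the zinc, so your mutant is likely to carry an unfolded finger. That could interfere with a ligase that would function with no finger at all, and a strong input band does not exclude it.

Remove just the finger, cutting where its predicted fold ends. Leave the entire glutamine-rich stretch attached to the RING, because it may help recruit the substrate.

Transfect this construct beside wild type, your cysteine mutant, empty vector and an inactive RING control. At similar ligase levels, assess binding by co-immunoprecipitation, and assess modification by recovering tagged ubiquitin and probing for the transcription factor.

Should the deletion work, report that the finger is dispensable in overexpressing protoplasts, even though the cysteine mutant fails. It could still matter in intact plants. Should it fail, move the boundary and confirm self-ubiquitylation before writing "essential". Binding by the isolated finger would show only sufficiency.

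Support for this precaution is narrow, and many point mutants are reliable. Having both constructs on one blot lets you judge yours.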